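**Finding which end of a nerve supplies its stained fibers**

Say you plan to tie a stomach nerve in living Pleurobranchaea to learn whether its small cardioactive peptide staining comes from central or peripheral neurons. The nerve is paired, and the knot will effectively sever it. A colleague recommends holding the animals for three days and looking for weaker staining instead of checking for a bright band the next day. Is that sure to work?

**How sure it is.** No, although it is a sensible starting point. Fading at three days is known for apCCK in the esophageal nerve of Aplysia kept at about 15°C. Your tie is of the same kind, but your species and peptide differ, and neither the delay nor the pattern is established for them.

The advice is worth building in because a severed nerve can lose staining on the side disconnected from its cell bodies without gaining any on the other. A next-day search for a bright band could be both too early and aimed at the wrong change.

**What to do.**

1. Anesthetize the animal and tie one nerve, leaving a measurable length on each side. Keep the opposite nerve intact.
2. Close the incision and return the animal to its normal holding temperature.
3. Collect the first group at three days, and schedule another for a later day.
4. Re-anesthetize, remove both nerves with their ganglia, and fix and immunostain them together.
5. Image tied and intact nerves with the same settings, avoiding saturation.
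6. Compare the mean pixel intensity of each tied segment with the equivalent intact region. Score increases as well as decreases.

**How to act on the result.**

- If only one segment is weaker, backfill toward the opposite end.
- If one segment is stronger, suspect cell bodies at that end and backfill toward it.
- If both match the intact nerve, try extending the wait.
- If both are weaker, consider surgical damage or fibers from both ends, and base your answer on backfills.

For the backfill, start with 5% biocytin in water on the cut nerve end for 48 hours at 4°C, then immunostain for the peptide. This also serves if the tied nerves remain uninformative. Run several preparations and locate the cell bodies that contain both tracer and peptide.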